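To turn scattered molecular simulation results into a smooth energy curve, researchers often use a flexible fit called a Gaussian process. Fixing its noise allowance at the measured sampling error leaves no room for the model's own imperfections, so the curve wriggles to accommodate them. Quite generally, a setting wrongly held still makes the adjustable ones misbehave.

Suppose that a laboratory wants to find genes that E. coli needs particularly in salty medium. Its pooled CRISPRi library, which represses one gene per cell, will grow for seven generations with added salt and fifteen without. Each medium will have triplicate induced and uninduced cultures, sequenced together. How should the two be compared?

Dividing log2 fold changes by generations would hold something still here too: the rule linking depletion to growth. Real libraries can break that rule, perhaps because counts bottom out or cells escape repression. The salt effect then bends to compensate, as the energy curve did. A plateau would make universally needed genes look salt-specific, while delayed repression would push the opposite way.

So let the data supply the relationship. Plot the long screen against the short one. Unless the trend is straight with slope 15/7, estimate each strain's doublings as culture generations plus its log2 abundance ratio, induced over uninduced. Align those values across induced samples with cyclic LOESS, a smoothing method that removes curved trends between samples. Convert them back to counts, and only then test whether salt changes each knockdown's effect.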